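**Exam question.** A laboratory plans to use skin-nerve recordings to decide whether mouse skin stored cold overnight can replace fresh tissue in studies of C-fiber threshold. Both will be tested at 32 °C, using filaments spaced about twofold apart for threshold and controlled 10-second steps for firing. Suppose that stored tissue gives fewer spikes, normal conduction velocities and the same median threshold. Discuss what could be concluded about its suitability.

**Model answer.** Approval would depend on treating agreement between two coarse readings as equivalence. A scale with broad intervals produces agreement easily, because everything within an interval is reported as one number. Noise makes a real difference harder still to detect, so a poorer measurement makes such a validation easier to pass.

Here each threshold is rounded up to an available filament, applied by hand. Storage could raise thresholds by half while both medians stayed on one filament. Indeed, fewer spikes are just what higher thresholds could produce. The laboratory risks deciding that storage affects only suprathreshold firing, and adopting tissue altered in the very property it wants to study.

The supported conclusion is that storage reduces evoked firing, with its effect on threshold still open. Identical filament medians do not demonstrate preservation. The laboratory should place a feedback-controlled probe on each field's most sensitive point, increase force continuously, and record it at the first evoked spike. This is probably the more sensitive test, although support is indirect. A suitable starting ramp is 0 to 100 mN over 10 seconds, with the final rate and tip identical for fresh and stored skin. Fibers that never fire count as above the maximum. Stored tissue should be accepted for threshold work only if the confidence interval for the stored-to-fresh ratio lies within a tolerance chosen beforehand.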